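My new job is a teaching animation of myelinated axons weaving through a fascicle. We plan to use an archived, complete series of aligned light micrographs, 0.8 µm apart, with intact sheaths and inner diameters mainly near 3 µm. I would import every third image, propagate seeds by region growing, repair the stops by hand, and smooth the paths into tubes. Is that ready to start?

Broken myelin letting fills escape is the obvious hazard, but these sheaths are intact.

What bothers me is that the sampling has been chosen to suit the finished picture, although the tool that follows the objects has needs of its own. A follower that simply tries the previous position needs closely spaced views of anything small, however little detail I intend to keep. Deprived of them, it can get lost often enough to cancel the saving.

With 3 µm axons and 2.4 µm jumps, I'm in the range where it more than cancels, probably because modest changes of position or outline leave seeds outside their axons. I'd be making something like 45% more repairs for an animation with no more detail. Alternate images would still cost about 35% extra. Those sizes may not transfer exactly to my program, but the micrographs already exist, so there isn't even any imaging to save.

The import step has to change. For axons under 4 µm, I'll trace every 0.8 µm section, leaving the images in grayscale and circling unfillable interiors by hand. I'll look through the paths for sudden hops or traces that follow pale gaps between sheaths, and only then thin and smooth the coordinates for display.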